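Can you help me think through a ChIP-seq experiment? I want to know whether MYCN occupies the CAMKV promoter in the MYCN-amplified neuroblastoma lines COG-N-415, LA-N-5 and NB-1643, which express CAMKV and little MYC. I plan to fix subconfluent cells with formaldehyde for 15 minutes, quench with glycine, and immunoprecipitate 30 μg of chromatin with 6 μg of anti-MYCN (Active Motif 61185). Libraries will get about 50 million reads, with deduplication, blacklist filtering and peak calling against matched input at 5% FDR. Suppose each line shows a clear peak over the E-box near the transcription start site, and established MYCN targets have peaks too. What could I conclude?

Formaldehyde fixes proteins to the DNA they are on or near, and the antibody then enriches fragments associated with MYCN. A peak over matched input therefore marks occupancy in the cell population, to within roughly a hundred or a few hundred bases.

Active promoters can give modest nonspecific enrichment, but clear peaks over an E-box, the motif MYCN–MAX recognises, in three independent lines are what real binding should look like. The established targets show that the immunoprecipitation worked. Cross-reaction with MYC is also an unlikely explanation, because these cells have little MYC and abundant MYCN.

You could conclude that MYCN occupies the CAMKV promoter in all three lines, most likely by binding that E-box. Your depth, filtering and input controls are appropriate for that claim. Show the ChIP and input tracks together, with the summit position, fold enrichment and q-value for each line. Together with its expression, this makes CAMKV a strong candidate direct target; whether its transcription depends on MYCN is a separate question that MYCN depletion would address.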